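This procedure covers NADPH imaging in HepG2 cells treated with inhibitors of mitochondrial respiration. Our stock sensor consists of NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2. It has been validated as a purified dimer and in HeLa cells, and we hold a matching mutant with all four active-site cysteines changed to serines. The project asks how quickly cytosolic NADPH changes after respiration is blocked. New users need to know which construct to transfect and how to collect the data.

Use the stock sensor unchanged. A long flexible linker becomes a concern when the fusion must be imported into mitochondria or chloroplasts. Here the drugs act on mitochondria, but the measurement is cytosolic, so no shortening is needed.

1. Transfect the stock sensor and its inactive mutant into separate dishes. Their matching linkers ensure that differences reflect NTRC activity.

2. Check for diffuse cytosolic fluorescence. This is the correct distribution for a protein with no targeting peptide.

3. Perturb NADPH supply and compare the two constructs, to confirm sensing in this cell line. Dithiothreitol and peroxide cannot establish that, because roGFP2 responds to them in the mutant too.

4. Record a baseline 405/488 nm excitation ratio, add the inhibitor and continue imaging. The baseline gives each cell its own reference.

5. Follow untreated cells for the same period, so that drift in the imaging buffer is not credited to the drug.

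6. Finish with full reduction and oxidation. These endpoints define the range of the sensor and make dishes comparable.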